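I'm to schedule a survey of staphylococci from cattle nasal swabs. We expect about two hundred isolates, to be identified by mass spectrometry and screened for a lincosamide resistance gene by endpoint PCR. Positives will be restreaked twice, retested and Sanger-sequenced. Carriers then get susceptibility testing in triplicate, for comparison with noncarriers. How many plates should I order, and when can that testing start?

The order depends on the carrier count, and I notice that my three grounds for that count all come out of the same reaction. Whatever fools it once can fool it every time, while I grow more confident. I remember that two PCR assays can agree on the Giardia type in a pet's faeces and both miss a second type, probably through a shared amplification preference.

What would fool all of mine? A little template that doesn't belong to the isolate. It would amplify and read correctly, and such traces can last through five colony passages, so two won't protect me. I'd buy too many plates and dilute my carrier group with noncarriers, perhaps concluding that the gene does little.

I can't assign carriage from a repeated, sequenced band, so I'll book qPCR before ordering. I'll use early purified cultures, with replicate reactions for the target and *tuf*, plus a verified carrier, a noncarrier and an extraction blank. Roughly one copy per genome or more qualifies. A target about ten cycles later than the carrier's, after allowing for *tuf*, is a trace. Ambiguous isolates get individual colony tests and genome sequencing. Then I'll order plates for the confirmed carriers and their comparators, and start testing.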